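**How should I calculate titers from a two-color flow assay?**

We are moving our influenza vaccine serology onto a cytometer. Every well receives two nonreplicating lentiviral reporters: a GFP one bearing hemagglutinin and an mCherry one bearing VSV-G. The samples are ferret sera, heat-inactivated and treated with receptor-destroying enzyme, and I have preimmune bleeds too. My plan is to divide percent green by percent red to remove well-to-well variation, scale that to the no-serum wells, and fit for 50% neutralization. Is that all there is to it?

**Accepted answer**

Check the red virus by itself before dividing by it. Ferret sera can neutralize VSV-G nonspecifically, even after both of your treatments and with no history of VSV exposure.

Your scaled ratio equals true target infectivity divided by the fraction of the standard that survives. If green really falls to 30% while red falls to half, you calculate 60%. That well lands on the wrong side of your cutoff, and the titer comes out too low.

1. Obtain an mCherry reporter bearing RdPro, a modified envelope from the feline endogenous retrovirus RD114. It is the better first candidate for ferrets. Either envelope is reasonable for mice, and for other species you should test both.
2. Pilot RdPro and VSV-G in separate wells with several immune and preimmune sera. Keep your actual cells, backbone and serum treatment, and cover the entire series, particularly the most concentrated serum.
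3. For each color separately, calculate 100 × (percent positive with serum − background) / (percent positive without serum − background). Take background from cells given no particles.
4. Accept a standard that remains near 100% with no concentration trend, using the variation among no-serum replicates as your tolerance.
5. Interpret any drops. If VSV-G falls, RdPro holds and preimmune serum spares green, the effect is probably confined to VSV-G. If both standards fall, investigate toxicity or general inhibition. If preimmune serum lowers green, investigate leftover inhibitors or prior exposure.
6. Now set your acceptance criteria and fit ratios using the accepted standard. Recheck whenever the serum source or treatment changes.

If you only have VSV-G and it is inhibited, normalize green to its no-serum wells and judge specificity from the paired preimmune bleeds.

The evidence here is sparse, and the strength, frequency and mechanism of the inhibition are unknown. That is why RdPro needs checking too. If VSV-G proves flat with your sera, keep it.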